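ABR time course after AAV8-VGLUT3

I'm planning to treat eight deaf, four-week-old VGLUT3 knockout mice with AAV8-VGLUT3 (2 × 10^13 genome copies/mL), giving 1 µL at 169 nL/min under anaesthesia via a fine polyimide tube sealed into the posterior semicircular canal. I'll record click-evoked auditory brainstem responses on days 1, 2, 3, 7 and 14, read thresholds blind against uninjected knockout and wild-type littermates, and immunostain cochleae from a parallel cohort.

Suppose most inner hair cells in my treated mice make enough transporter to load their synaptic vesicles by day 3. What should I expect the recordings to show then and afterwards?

Let's start with what a click ABR relies on in a normal ear: working mechanics and outer hair cells, inner hair cells that transduce and release transmitter, and enough connected nerve fibres firing together. Our knockouts retain most of that chain. Their cochlear amplifier works and their vesicles still fuse, but those vesicles lack glutamate. Once transporter is present, loading and recycling take minutes or less, so we need not wait for a new circuit to grow.

Where might this ear fall short? It has developed without normal synaptic activity, and knockouts have altered ribbons and progressively lose afferent connections. To prevent an ABR, that loss would have to be severe. At four weeks, a substantial population should remain, and threshold tolerates partial fibre loss well. We would expect the deficit mainly in wave I amplitude and timing.

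We should also ask whether the injection could mask early recovery. One microlitre is substantial relative to mouse inner ear fluid volume, but we deliver it over about six minutes, with an outlet through the cochlear aqueduct, and leave the middle ear and cochlear wall unopened. Hiding rescue would take a loss of roughly 40–50 dB or more. A clean canal injection is much likelier to cause little or no shift, and widespread viral toxicity within three days is unlikely. An occasional damaged ear should not change the group pattern.

So, given adequate vesicle loading in most inner hair cells, we expect clear ABRs by day 3, with thresholds already near wild type, roughly within 10–20 dB. Days 1 and 2 may show absent or emerging responses, depending on expression onset. Thresholds should hold or improve modestly through days 7 and 14, while wave I may grow but will probably remain smaller than in wild types. Uninjected knockouts should stay unresponsive.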